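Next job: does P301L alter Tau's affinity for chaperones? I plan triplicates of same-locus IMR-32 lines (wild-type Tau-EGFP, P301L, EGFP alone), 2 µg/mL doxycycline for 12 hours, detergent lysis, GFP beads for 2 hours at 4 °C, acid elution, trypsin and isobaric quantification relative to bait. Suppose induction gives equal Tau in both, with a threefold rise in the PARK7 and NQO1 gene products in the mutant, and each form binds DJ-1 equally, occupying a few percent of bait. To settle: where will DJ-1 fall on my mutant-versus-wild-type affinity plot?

The detail that matters is that PARK7 encodes DJ-1, so your mutant lysate contains three times as much of the protein whose binding you are comparing. Normalising to bait corrects for the amount of Tau captured, but leaves that difference in supply untouched.

For simple binding, the fraction of Tau occupied is free DJ-1 divided by the sum of free DJ-1 and the dissociation constant. The extra supply would be harmless if Tau were nearly saturated, but at a few percent occupancy, binding is almost proportional to concentration. For illustration, 3% occupancy in wild type becomes about 8.5% when DJ-1 triples, with no change in affinity. Losses during washing should remove the same fraction from both forms and preserve that ratio. Your EGFP-only line won't correct it, because it reports background binding and doesn't reproduce the mutant's DJ-1 level.

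Isobaric quantification could shrink the difference, since co-isolated peptides pull reporter ratios towards one. Erasing it would require interference to dominate the DJ-1 signal, however. With reasonably clean spectra, you would more likely see threefold compressed to roughly two- or 2.5-fold.

Expect DJ-1 on the mutant-enriched side, at close to threefold, or about +1.5 in log2, and somewhat lower if compressed. It will look like a P301L-preferring partner even though the affinities are equal, because the plot measures recovery. Quantify the input lysates alongside the eluates and divide each bait-normalised ratio by its input ratio, which should return DJ-1 to about zero in log2 at this low occupancy. Do the same for the other chaperones, since the accompanying NQO1 rise suggests a broader stress response. For a direct check, offer both immobilised Tau forms the same lysate, where DJ-1 recovery should be equal.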